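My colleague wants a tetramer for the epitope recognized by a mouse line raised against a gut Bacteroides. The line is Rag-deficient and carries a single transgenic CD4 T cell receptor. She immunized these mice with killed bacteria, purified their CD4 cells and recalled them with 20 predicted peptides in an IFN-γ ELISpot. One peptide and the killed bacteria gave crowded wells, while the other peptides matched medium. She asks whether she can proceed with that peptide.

Immunizing with bacteria and recalling with peptides is the usual first choice, and it was the right one here.

That design becomes unreliable in mice with a normal repertoire. There the response probably scatters across many epitopes, leaving too few cells for any one peptide to register. Such mice are better primed with peptides, with killed bacteria used for recall.

Her animals, however, express one receptor on a Rag-deficient background. Essentially every CD4 cell plated has the same specificity, so the response cannot scatter and there is no rare population to expand. Peptide priming would cost mice without improving the answer. The negative peptides can be read as unrecognized at the tested dose, and the bacterial wells show that this receptor's antigen is naturally processed.

She should go ahead. A peptide titration will confirm sensitive recognition, and she should check for a strong second binding register before ordering. The finished tetramer should stain the transgenic CD4 cells, while an irrelevant tetramer should leave them unstained.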